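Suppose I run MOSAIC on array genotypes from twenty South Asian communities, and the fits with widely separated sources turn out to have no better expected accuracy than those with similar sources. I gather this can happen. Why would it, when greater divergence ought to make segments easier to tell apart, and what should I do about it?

The pattern is real, but its cause is unsettled. Source Fst and expected accuracy are practically unrelated across real human MOSAIC fits. One possible reason is that the model sees the sources only through donors, and panels equally related to both would offer little help in separating them.

Rst measures that contrast. With F for Fst, sources a and b, and panels p, it is the panel average of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). It rises modestly with expected accuracy in real fits. In simulations, closer donors improve accuracy even at fixed source divergence. That does not prove the explanation for your communities, because a poor fit could itself blur the sources and lower Rst.

Judge all twenty by Rst and expected accuracy together. For those with the lowest Rst, look for one panel sitting closest to both sources, and consider fewer sources. Then simulate the fitted event with its sources withheld from the donors, and see whether worse donors pull Rst and true accuracy down together. If they do, make closer donors the first thing you try.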